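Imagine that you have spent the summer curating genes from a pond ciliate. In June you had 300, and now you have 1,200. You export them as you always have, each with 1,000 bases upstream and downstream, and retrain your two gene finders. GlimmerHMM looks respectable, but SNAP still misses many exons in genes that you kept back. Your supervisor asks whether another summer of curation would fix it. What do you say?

An experienced annotator would stop at those 1,000 bases. They are training data too, because they teach the program what lies between genes. In a crowded genome they may take in a neighbor's coding sequence, although that explanation is unproven. What matters today is the size of the effect. For SNAP, overlong flanks can erase the gain from a severalfold larger training set. GlimmerHMM may not care, or may even like them.

So before you curate anything else, lock away one chromosome and pick separate tuning genes. Write out your training genes three times, with 250, 500 and 1,000 bases at each end, correcting the coordinates. Train each finder on each version and predict along the tuning chromosomes. Within the coding spans of the tuning genes, ask what share of true exons were found exactly, and what share of predicted exons were exactly right.

Now let each program have its own winner. Don't take a number from me, because the evidence is narrow and your ciliate may differ. Resample the training genes, see whether the order holds, and open that locked chromosome once.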